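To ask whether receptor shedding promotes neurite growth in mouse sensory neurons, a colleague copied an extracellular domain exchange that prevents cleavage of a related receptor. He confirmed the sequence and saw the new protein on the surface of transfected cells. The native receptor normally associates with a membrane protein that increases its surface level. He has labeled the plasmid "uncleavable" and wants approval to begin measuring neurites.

Map this receptor's own cleavage site before measuring growth. A relative's design can leave cutting intact while breaking partner binding, as limited cell culture evidence indicates for fly Robo3. Surface staining excludes neither problem, so short neurites would be ambiguous.

Size deglycosylated fragments against truncation standards, then introduce small substitutions around the cut. Keep variants that yield a smaller cleaved share and less soluble ectodomain, still pull down ligand and partner, and retain the partner-induced increase in surface-to-total ratio. If none qualifies, growth defects cannot be attributed solely to shedding.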